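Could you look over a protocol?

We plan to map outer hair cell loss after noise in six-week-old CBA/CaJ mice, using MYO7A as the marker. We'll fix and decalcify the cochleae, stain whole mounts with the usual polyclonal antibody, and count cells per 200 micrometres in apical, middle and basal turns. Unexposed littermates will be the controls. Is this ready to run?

Reply:

People often worry about age-related loss at the base, but young CBA/CaJ mice don't have that problem.

You are counting on one marker to reveal every cell, and a marker that overlooked a subtype would make living cells seem missing. With Myo7a, that happens when the standard promoter drives a reporter. It follows only the canonical isoform, so expression is strong in inner hair cells, weak in apical outer cells and essentially absent from basal ones, which apparently use a different start site. Anyone wanting those cells must replace it.

That failure requires a label tied to one transcript, and your protocol has none. The antibody detects several isoforms together and stains hair cells throughout the cochlea, including basal outer cells. Go ahead with the staining, and compare counts turn by turn with your unexposed littermates.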